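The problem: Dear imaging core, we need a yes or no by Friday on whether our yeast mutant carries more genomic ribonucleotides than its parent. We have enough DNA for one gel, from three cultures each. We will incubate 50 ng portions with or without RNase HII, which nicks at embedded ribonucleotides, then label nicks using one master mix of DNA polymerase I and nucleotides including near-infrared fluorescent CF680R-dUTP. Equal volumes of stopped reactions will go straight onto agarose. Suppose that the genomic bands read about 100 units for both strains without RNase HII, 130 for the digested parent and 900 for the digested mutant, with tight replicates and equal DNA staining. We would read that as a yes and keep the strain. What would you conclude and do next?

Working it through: The digested mutant gains 800 units over its background, while the parent gains 30. What could produce that if the two genomes actually held the same number of ribonucleotides?

A mutant with more broken DNA is my first thought, since polymerase I will label from any usable nick. But those breaks would also be labelled without RNase HII, and both strains read 100 there. A contaminating nuclease in the RNase HII would add nicks, but it should attack the parent too, and the parent's small gain leaves little room for it.

Could the parent simply label badly? One master mix removes reagent differences, and a polymerase inhibitor carried in its DNA should depress the undigested signal as well. An inhibitor specific to RNase HII would have to occur evenly in three parent preparations and spare all three mutant ones, which seems contrived. Unequal loading is answered by the DNA stain.

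The reactions go onto the gel without cleanup, so I should consider free fluorescent dUTP. It ought to run well away from genomic DNA, and even if some trailed or stuck to the band, every lane receives the same amount. It might contribute to the shared 100 units, but it cannot plausibly add 800 only when mutant DNA and enzyme meet.

The closest mimic is RNA hybridized to the genome, which could prime synthesis after cleavage. However, such RNA should already offer some ends for priming without digestion, and the mutant shows no excess there. I also know, as a property of the enzyme, that bacterial RNase HII prefers ribonucleotides joined to DNA over plain hybrids. That makes this a remote explanation, and not one worth spending scarce DNA on.

The net signals differ about 27-fold, although that is a ratio of labelling, with a small denominator and a dependence on how far the polymerase travels from each nick. The question only needs the direction, and I am confident of that.

I would run the gel as planned and, on those numbers, report yes by Friday and keep the strain.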